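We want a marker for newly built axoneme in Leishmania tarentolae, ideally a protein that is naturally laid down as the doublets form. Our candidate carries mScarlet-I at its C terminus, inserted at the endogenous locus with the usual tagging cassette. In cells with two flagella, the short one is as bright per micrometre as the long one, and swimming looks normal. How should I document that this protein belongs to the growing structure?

The usual approach is to measure more dividing cells and show that their flagella match, but that only describes the fusion more precisely. In Trypanosoma brucei, C-terminal tagging can abolish a late protein's preference for the old flagellum without displacing it from the axoneme. The cassette replaces the 3′ untranslated region (UTR), which often regulates expression, and the tag might also disturb binding. Normal swimming rules out neither effect.

The evidence is limited to two related proteins, and one keeps its preference when C-terminally tagged in Leishmania mexicana, so test your own candidate directly.

1. Most importantly, build a second line with mScarlet-I at the N terminus and the native 3′ UTR intact.
2. Subtract background and calculate each cell's new-to-old ratio of intensity per micrometre, setting aside very faint signals.
3. Plot the ratios against new flagellum length, keeping the lines separate.

Two plots near one support your claim. If only the N-terminal fusion favours the old flagellum, suspect late addition, and stain untagged cells with a specific antibody before adopting the marker.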